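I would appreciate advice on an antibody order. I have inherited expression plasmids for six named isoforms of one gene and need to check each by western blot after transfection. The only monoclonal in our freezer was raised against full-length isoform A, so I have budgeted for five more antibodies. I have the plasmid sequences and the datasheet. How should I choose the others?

You may need fewer than five. Isoform names often distinguish transcripts that make exactly the same protein, and different proteins can share both a core and the start of a variable tail.

Translate all six inserts and line them up against the complete immunogen, here all of A. Any protein containing that whole sequence should react. Any containing just a portion might react, but even an intact core is no guarantee, because the epitope could lie in the tail. Blot tagged versions of those, confirm expression with anti-tag, and order antibodies only for the ones your monoclonal misses.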